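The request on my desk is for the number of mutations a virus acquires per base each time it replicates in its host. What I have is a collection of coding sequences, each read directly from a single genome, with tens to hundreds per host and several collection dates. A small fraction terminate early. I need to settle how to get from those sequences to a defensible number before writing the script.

Premature stops are not always lethal in vivo. A genome carrying one can go on being copied, probably with proteins made by intact genomes sharing its cell. Several identical stops from one host therefore usually trace back to one event, and a script that simply totals them will exaggerate the rate.

The exception has to be handled first. Host editing can strike the same site independently, so the script must test for excess guanine-to-adenine changes at tryptophan codons in contexts APOBEC3 prefers. A positive screen sends those target sites to a separate rate calculation, where repeats stay distinct unless there is evidence of common descent.

Next it should compare the remaining sites with the appropriate founder consensus, saving host, lineage, date, position and substitution for every stop one base change away. When grouping these records, I must leave date out of the key, or a persistent stop will be counted afresh at each collection. Different hosts and clearly separate founder origins stay apart. The number of groups is N.

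The denominator gets no such trimming. Every scored genome, identical or not, contributes all its possible stop-creating substitutions to T. The output is μ = 3N/T with an exact binomial or Poisson interval. The factor of three assumes that a base changes equally readily to each alternative.

I also want a safeguard that evaluates R × n(n−1)/2 × (μ/3)² for each host, where n counts genomes and R counts stop-creating options per genome. This approximates the number of accidentally matching pairs and should be far below one. It cannot vouch for hotspots, and I must not reuse automatic grouping on deep sequencing data.

Lastly, I will print the repeated stops and the ungrouped rate. The difference may be smaller than the sampling uncertainty, and no fixed correction factor can replace the grouping. Since inherited singletons and reverse transcription errors remain, I will treat the result as probably high and seek a second estimator.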